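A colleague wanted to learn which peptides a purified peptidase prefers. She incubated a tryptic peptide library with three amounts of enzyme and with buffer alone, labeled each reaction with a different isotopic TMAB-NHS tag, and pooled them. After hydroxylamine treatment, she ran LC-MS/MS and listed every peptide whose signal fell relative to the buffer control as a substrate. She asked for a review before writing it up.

Each peak in these data represents peptide that survived both the enzyme and the labeling. Impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, moving some peptide to another mass. Because the tags are prepared separately, the loss can differ by channel. Her list may therefore include uncleaved peptides and miss real substrates whose control signal was depleted. Hydroxylamine removes tag esters from Tyr but leaves iodine attached, and normalization cannot repair losses confined to certain residues.

She should first repeat the search with TMAB on N-termini and Lys, allowing nontryptic C-termini. The variable modifications should be Met oxidation, monoiodination (+125.897 Da) and diiodination (+251.793 Da) of Tyr and His, and Cys cyanylation (+24.995 Da). An acceptable match has one tag per free amine, a charge that fits the sequence, and b or y ions explaining most major fragments.

The most important change comes next. She should exclude every peptide containing Cys, Tyr or His from quantification, whether it fell, rose or stayed level. This includes the unmodified form, since that is the form depleted and its side products may go undetected. She may lose about half the library.

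For the rest, cleavage is 1 − enzyme intensity / control intensity. At the highest dose, at least 60% marks a good substrate and 20–60% a weak one, provided the dose trend is consistent. Rising products need their own analysis.

She should then replicate with the tags reassigned, because cleavage follows the dose while artifacts follow the tag. Not every batch is known to be affected, so she should also label identical untreated aliquots with all her tags and compare the ratio scatter of excluded and retained peptides. Only equal channels and negligible side products would justify relaxing the exclusion. Otherwise, her report should call preferences for these three residues untested.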